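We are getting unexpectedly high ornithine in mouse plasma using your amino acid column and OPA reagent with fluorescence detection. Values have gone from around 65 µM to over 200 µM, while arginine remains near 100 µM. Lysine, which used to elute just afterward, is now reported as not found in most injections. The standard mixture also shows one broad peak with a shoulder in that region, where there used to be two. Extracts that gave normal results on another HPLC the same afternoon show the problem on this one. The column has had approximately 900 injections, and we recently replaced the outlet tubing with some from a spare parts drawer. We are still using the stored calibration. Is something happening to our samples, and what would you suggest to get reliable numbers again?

Your samples are probably fine. Lysine is merging with ornithine and being counted with it, most likely because the replacement tubing broadens the peaks.

1. Fit short tubing of the original bore, typically 0.12 to 0.18 mm, cut square and fully seated. Reinject the standard, and two distinct peaks will confirm the cause.
2. If they remain merged, prepare fresh mobile phase, check the pH, replace any guard and wash the column as directed.
3. If that fails, try the other HPLC's column. Restored separation means yours needs replacing.
4. Once resolution reaches about 1.5, update the retention windows, recalibrate and check a plasma control.

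Meanwhile, use the other HPLC. Rerun everything since the tubing change with freshly derivatized aliquots, because OPA derivatives decay and reintegration cannot reliably separate these peaks.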